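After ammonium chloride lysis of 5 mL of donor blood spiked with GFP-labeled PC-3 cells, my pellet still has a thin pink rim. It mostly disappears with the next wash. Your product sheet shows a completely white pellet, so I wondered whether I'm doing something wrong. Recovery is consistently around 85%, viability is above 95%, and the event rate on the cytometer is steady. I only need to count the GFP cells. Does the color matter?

No, the color doesn't matter here, and you aren't doing anything wrong. A thin pink rim is just a few residual red cells or some trapped hemoglobin, which is common after ammonium chloride lysis and varies between donors. With 85% recovery, viability above 95% and a steady event rate, your prep is working well for counting GFP cells.

Keep the protocol as it is. Extra lysis or washing to get a white pellet would risk losing PC-3 cells, and so would aspirating the rim. If you don't already, run an unspiked tube from the same donor to set the GFP gate and confirm the background.

I'd only change something if you saw one of these:

- If the whole pellet stays red after washing, repeat the lysis for about five minutes at room temperature, then wash promptly.
- If red cells or debris start swamping acquisition, raise the forward scatter threshold slightly, checking that the GFP count holds.
- If lysis gets worse over several runs, make fresh working buffer and check that you're using about ten volumes per volume of blood.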